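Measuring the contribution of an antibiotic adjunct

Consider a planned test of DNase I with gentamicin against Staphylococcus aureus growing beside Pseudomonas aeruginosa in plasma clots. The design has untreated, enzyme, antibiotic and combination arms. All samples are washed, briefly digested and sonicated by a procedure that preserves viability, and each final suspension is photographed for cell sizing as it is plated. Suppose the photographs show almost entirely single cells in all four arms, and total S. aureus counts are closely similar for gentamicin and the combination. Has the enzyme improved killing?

The telling detail is that every arm reaches the agar as single cells. A colony therefore represents the same thing throughout the experiment, and the counts can be compared as they stand.

Matters are different when such clots are merely homogenized with detergent. DNase I treatment then increases S. aureus counts, most likely because the treated samples contain smaller clusters. Since a cluster of any size gives one colony, fewer survivors in smaller groups could produce an unchanged count. In the present case, the photographs exclude that reading. They show the very suspensions being plated, which pictures of the intact biofilm would not do, and the antibiotic arm has no appreciable clusters left to hide survivors in.

The analysis follows the standard course. First, account for the entire population of each clot, combining its homogenate with cells recovered from the treatment medium and rinses, all washed to remove gentamicin. After the usual processing, plate a dilution series on media that distinguish the two species, and choose plates with well-separated colonies.

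Next, divide each colony count by the volume spread, then multiply by the dilution factor and the full sample volume. Express the result per clot. Dividing by final weight would inflate the figure for any treatment that dissolves material.

Convert the totals to base-ten logarithms and estimate the difference between gentamicin and the combination, with a confidence interval from independent experiments. Compare the enzyme arm with the untreated arm separately, without using that difference as a correction. Analyze P. aeruginosa in the same way, as its response may differ.

With closely similar S. aureus totals, no further dispersal work is called for. Conclude that DNase I, at this dose and exposure, gives no detectable improvement over gentamicin alone against S. aureus.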